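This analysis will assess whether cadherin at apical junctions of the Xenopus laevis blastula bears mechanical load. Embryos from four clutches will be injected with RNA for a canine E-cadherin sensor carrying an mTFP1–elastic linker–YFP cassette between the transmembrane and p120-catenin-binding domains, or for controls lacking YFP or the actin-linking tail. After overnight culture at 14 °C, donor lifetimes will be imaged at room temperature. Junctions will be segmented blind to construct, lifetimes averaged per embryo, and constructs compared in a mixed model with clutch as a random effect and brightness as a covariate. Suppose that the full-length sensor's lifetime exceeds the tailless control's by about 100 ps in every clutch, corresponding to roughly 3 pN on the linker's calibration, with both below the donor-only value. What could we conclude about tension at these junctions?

I picture a sensor molecule being made overnight, reaching a junction, binding frog catenins and being pulled by actin. Could its canine origin mislead us? The catenin-binding regions are strongly conserved, so coupling should work. It may share load unequally with native C-cadherin, but poor engagement would leave it relaxed like the tailless control, shrinking the difference rather than creating it.

Next it warms from 14 °C to room temperature. Contractility may quicken, but the embryo remains intact and within its normal range, so the molecule is still in a working junction when measured. Any immature YFP should affect both constructs similarly.

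I also wonder whether crowded neighbours accept its donor's energy. To explain 100 ps, tailless molecules would need consistently tighter packing in every clutch, beyond what the brightness adjustment captures. That seems unlikely, since anchoring tends to favour clustering of the full-length protein.

I would conclude that the sensor bears tail-dependent tension at apical blastula junctions, supporting mechanical loading of cadherin before gastrulation. Both lifetimes being below donor-only confirms energy transfer. The roughly 3 pN is a calibration-dependent average over loaded and unloaded sensors, and does not specify total junctional tension or the exact force on native C-cadherin.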